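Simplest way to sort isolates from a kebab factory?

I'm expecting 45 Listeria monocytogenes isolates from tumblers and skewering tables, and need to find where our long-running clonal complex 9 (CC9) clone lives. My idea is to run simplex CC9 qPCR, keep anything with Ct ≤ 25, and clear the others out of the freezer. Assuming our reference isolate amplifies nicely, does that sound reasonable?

Keep the negatives. Members of a meat-plant CC9 clone can lack the target gene, lmo1118, and those test negative however well your reference amplifies. Exclude an isolate only once you have identified it as something else.

Tighten your cutoff too, starting at Ct < 18, which largely prevents the wrong-complex calls that 25 allows. Put negatives and weak positives through assays for the factory's other complexes, then check the leftovers with prs/plcA species qPCR. Sequence those still unidentified, and add any whose genomes match the clone to your map.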